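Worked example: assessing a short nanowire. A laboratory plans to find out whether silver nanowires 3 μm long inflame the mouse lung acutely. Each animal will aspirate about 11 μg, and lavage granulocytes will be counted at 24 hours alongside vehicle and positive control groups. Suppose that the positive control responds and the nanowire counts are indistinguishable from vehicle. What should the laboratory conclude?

A low lavage count is misleading when there is tissue damage that the wash fails to reflect. The standard example is long amosite asbestos at 50 μg, which after a day can yield fewer granulocytes than the same mass of 14 μm silver nanowires despite causing worse lesions. Since lavage reaches only free airspace cells, a long fibre with a low count should normally be examined in unwashed lung before it is called mild.

The material here is a 3 μm silver wire at about 11 μg. This exposure produces no lesions at 24 hours, leaving nothing for the wash to miss. More generally, lavage and histology agree for silver nanowires from 3 to 14 μm given at similar fibre numbers.

The ordinary analysis therefore applies. Multiply each animal's total cell count by its granulocyte fraction and compare the groups, with the positive control confirming that the assay can detect a response. No additional histology animals are needed. The laboratory should report no detectable acute inflammation at this dose and time.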